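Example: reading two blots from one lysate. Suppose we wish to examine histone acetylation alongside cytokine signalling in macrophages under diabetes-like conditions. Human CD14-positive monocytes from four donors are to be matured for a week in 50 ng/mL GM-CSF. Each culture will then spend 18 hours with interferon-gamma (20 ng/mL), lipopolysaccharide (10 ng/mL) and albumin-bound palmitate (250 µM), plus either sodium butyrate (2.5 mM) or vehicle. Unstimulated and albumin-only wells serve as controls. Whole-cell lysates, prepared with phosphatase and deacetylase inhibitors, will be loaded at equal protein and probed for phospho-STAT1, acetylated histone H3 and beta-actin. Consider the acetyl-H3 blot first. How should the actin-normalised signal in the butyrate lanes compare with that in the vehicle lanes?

Butyrate inhibits class I histone deacetylases well at 2.5 mM, so acetyl groups should accumulate on H3 over 18 hours. Both arms receive the same interferon-gamma, lipopolysaccharide and palmitate, and the inhibitors in your lysis buffer preserve the difference without adding acetylation to the vehicle samples.

One thing that might not cancel is cell death, since butyrate on top of those stimuli could leave a selected population. Mature macrophages are non-dividing and generally tolerate this exposure reasonably well, though, and equal protein loading corrects for modest cell loss. Toxicity would have to be extensive to erase a direct enzymatic effect that also occurs in the survivors.

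Actin also does not report histone recovery, and a mild lysis can leave chromatin in the pellet. With identical preparation, that mostly weakens both signals. Acetylation could shift extractability somewhat, affecting the exact fold change, but hiding the increase would need severalfold poorer recovery specifically with butyrate, which is unlikely.

You should see clearly higher actin-normalised acetyl-H3 in the butyrate lanes than in the vehicle lanes, probably in all four donors. As a rough estimate, expect a twofold to severalfold increase, depending on the donor and the residues your antibody recognises.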